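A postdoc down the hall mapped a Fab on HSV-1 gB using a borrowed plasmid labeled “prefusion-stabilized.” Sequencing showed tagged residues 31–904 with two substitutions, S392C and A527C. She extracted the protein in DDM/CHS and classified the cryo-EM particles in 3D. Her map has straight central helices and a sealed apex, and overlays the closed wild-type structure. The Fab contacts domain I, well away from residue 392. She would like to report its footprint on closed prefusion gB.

Her interpretation is sound, and she should write it up. A “prefusion-stabilized” label on gB can mislead when the construct contains a central-helix proline such as H516P or N511P. Closure requires that helix to be straight, so those variants settle into an open, primed form that is easily mistaken for the resting protein.

Her sequencing shows no such substitution. The two cysteines join positions that are neighbors in the closed trimer, and her map has the expected architecture. Their known local effect is on the loop carrying residue 392, which the Fab does not touch. There is no reason to make another construct or book more microscope time.

She can finish as she would for any antibody complex. She should refine the interface, check that the local resolution supports the side chains she has modeled, and list gB residues within about 4 Å of the Fab, together with the buried surface area. The methods should name both substitutions. The result can then be reported as the epitope on closed prefusion gB, just as she proposed.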